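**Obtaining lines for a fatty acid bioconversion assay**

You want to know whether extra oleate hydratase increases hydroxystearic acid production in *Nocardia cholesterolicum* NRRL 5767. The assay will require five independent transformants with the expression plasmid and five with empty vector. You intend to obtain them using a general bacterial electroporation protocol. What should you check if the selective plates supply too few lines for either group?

Look first at how the cells are washed. General protocols usually specify ice-cold solutions, and this strain gives very few transformants when prepared that way. Fresh cells washed at room temperature give many more. Use the complete preparation below, since a direct comparison has yet to separate temperature from the other details.

1. Grow 100 mL in brain heart infusion with 1% glycine and 0.25% Tween 80 to an OD600 near 1.2.
2. Spin for 10 minutes at 2,400 × g and 15 °C.
3. Give the cells three deionized water washes and one 10% glycerol wash, **all at room temperature**.
4. Take them up in 0.75 mL of 10% glycerol, put them on ice and electroporate straight away, including a no-DNA sample.

Several micrograms of plasmid typically yield tens of colonies, so allow more than one pulse per construct. You will probably see less clumping, but an even suspension is no evidence of DNA uptake. Begin the bioconversion assay once PCR has confirmed five lines in each group.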